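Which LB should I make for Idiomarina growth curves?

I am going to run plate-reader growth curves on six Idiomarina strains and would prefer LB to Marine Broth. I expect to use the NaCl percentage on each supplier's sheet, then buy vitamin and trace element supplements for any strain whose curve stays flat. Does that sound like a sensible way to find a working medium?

Try LB with 80 g total NaCl per litre, with 20 g as your backup, before buying supplements. In Halomonas, the supplier's percentage gives no growth in LB for roughly 20% of strains, largely those listed at 5% or less. About 75% of those low-salt failures grow at 8% without any other change, so a flat curve needn't mean a deficiency. That pattern needs checking in Idiomarina, so keep your planned wells and a Marine Broth control for comparison. Allow a fortnight from frozen, and use whichever LB holds up on subculture.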